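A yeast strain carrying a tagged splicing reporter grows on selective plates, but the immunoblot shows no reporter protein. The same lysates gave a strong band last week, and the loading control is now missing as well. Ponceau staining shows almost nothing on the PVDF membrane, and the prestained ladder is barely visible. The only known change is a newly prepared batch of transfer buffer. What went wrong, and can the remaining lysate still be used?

The transfer almost certainly failed because of the new buffer, since even the ladder barely reached the membrane. The lysate should be fine if kept frozen.

Coomassie stain the gel if you still have it.

- If protein remains, suspect wrong salts, dilution or pH. Remake the buffer with 25 mM Tris, 192 mM glycine and 20% methanol, without adjusting the pH.
- If the gel is empty, suspect excess SDS, omitted methanol or reversed orientation. The membrane belongs on the positive side.

Wet the PVDF in methanol first, since skipping this also gives a blank membrane. Before using more lysate, test a ladder and spare sample at 100 V for an hour in a cooled tank, then check with Ponceau. If that fails, borrow working buffer and another apparatus.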